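Whatever collects alongside a structure is liable to be measured as part of it. Vesicles spun from infected cultures come down with virus particles, whose RNA then looks like vesicle cargo. Even the obvious cleanup, an RNA-digesting enzyme, fails by itself, because intact virus protects its RNA.

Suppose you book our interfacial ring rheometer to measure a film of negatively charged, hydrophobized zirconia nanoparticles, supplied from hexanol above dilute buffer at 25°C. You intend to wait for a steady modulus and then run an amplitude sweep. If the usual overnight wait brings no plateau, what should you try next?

Like the centrifuge, the ring pools two populations: particles lodged in the interface and any piled on top. Waiting longer could mean sweeping a sediment and reporting an exaggerated film strength.

In octanol, negative silica settles even onto a repelling interface and keeps raising the modulus, probably because dissolved water clumps it. The obvious cleanup here, presaturating the oil, may therefore backfire. Your materials could behave similarly, so check before rebooking.

Leave dispersions in dry, partly wet and saturated hexanol, and dry hexanol over buffer, for a full run, matching our cup's material and oil depth. Record haze and supernatant concentration. Test adsorption by pendant drop against a particle-free blank. If water drives settling, bring dried oil and finish measuring before appreciable deposit forms.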